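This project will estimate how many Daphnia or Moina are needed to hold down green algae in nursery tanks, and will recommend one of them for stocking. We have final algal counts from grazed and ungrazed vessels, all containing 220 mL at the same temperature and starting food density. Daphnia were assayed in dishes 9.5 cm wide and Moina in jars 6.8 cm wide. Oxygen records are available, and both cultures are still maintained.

The required number of animals is kW/F, where k is the algal growth rate, W is tank volume and F is individual clearance. Any bias in F therefore passes into the recommendation.

We will first calculate water depth divided by diameter, which is about 0.33 for the dishes and 0.89 for the jars. Higher ratios slow cladoceran swimming and depress clearance even when oxygen and ungrazed counts agree. A direct ranking could thus penalise Moina, and the existing data cannot separate species from shape.

Before ranking, we will assay both species at both ratios, with six grazed vessels per combination and six controls per shape. Food, mixing, animals per litre and body size within each species will be held constant. We will compute F = V ln(Cc/Cg)/(Nt) from assay volume, final control and grazed densities, animal number and duration, then model species, ratio and their interaction.

Stocking estimates will use the ratio nearest that of the tanks. Because the evidence comes from small, shallow vessels, they will remain provisional until clearance is measured at tank scale.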